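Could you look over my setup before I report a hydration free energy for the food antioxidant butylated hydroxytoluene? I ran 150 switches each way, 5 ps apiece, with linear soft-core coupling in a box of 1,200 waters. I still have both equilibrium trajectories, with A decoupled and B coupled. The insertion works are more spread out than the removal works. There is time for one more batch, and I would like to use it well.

A number taken straight from those runs could be biased by its reliance on a few low-work insertions. Water probably remains inside your bulky molecule until late, and expelling it then dissipates heavily.

Spend the batch on enveloping distribution sampling, leaving soft cores on. From both trajectories, extract the mean μ and standard deviation σ of ΔU = U_B − U_A. Use your switching energy definitions and make sure singular overlaps aren't dominating. Then, with β = 1/kT, implement:

E(λ) = (1−λ)μ_A + λμ_B

s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B)

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))]

Keep that minus sign and let E move. Together they make trapped water trigger extra coupling, which pushes it out early.

Sweep λ linearly in each direction, including the offset's contribution to the work. Add E(1) to your A-to-B Bennett estimate.

The benefit is established for just one force field, so first check on a few switches that half the summed forward and backward mean works drops, adjusting the −10 as needed. If work overlap is poor, go to 10 ps.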